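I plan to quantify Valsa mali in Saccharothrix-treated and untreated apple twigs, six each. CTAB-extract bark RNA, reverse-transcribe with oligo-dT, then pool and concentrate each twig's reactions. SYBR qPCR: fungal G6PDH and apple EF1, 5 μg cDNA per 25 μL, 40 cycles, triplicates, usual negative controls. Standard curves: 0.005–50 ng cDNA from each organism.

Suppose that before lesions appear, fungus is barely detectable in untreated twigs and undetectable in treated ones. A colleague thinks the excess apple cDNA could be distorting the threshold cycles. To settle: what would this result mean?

The loading is 200 ng/μL, or 100 times the top standard and roughly 50 times a usual upper input of 100 ng per reaction. Before lesions appear, nearly all of it will be apple material. That much nucleic acid can bind SYBR, raise the baseline and encourage mispriming, while concentrating the reactions may also concentrate reverse-transcription reagents and bark inhibitors. Delayed or missed fungal amplification is likely.

Both groups share the load, but the effect does not cancel at the detection limit. A delay of a few cycles could turn a modest difference, or sampling noise, into detected versus undetected. Apple EF1 cannot correct this, because it will be far above its standard range and may rise too early for proper baseline subtraction. The dilute, single-organism standards and the negative controls would not reveal the inhibition.

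Rerun tenfold dilutions down to 50 and 5 ng, and spike a known amount of fungal cDNA into each apple background. Use an input at which the spike matches its value alone and tenfold dilution shifts EF1 by about 3.3 cycles. Prepare the fungal curve in that amount of uninfected bark cDNA and establish its detection limit. If the fungus is then too scarce, sample nearer the inoculation site or later.

The colleague's concern is justified. As planned, the result would show neither that treated twigs are free of fungus nor that Saccharothrix reduced it.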